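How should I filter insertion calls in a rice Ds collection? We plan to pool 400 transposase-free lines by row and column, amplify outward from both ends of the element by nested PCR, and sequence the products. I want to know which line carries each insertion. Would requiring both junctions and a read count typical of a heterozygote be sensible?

Those filters could cost you real insertions. In maize Mutator libraries, about a quarter of sites yield just one end, and counts span several hundredfold between insertions, yet an insertion's row and column counts usually agree within twofold. If sequence-dependent amplification is responsible, Ds could suffer too, so measure your own end bias. Sample opposite leaves for rows and columns, and provisionally call anything present, from either end, in exactly one of each. Test about 20 one-ended or weak calls and 20 strong, two-ended calls by locus-specific PCR, using several siblings each. Keep the weaker class if it confirms about as often.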